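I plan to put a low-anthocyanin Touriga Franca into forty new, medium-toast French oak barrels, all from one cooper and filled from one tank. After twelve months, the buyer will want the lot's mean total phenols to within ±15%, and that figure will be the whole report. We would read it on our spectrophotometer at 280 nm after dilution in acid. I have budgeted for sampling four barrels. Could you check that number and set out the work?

Four barrels will do.

This kind of wine does need much heavier sampling when the target is total anthocyanins, the free grape pigments, measured by the Somers–Evans assay. That assay subtracts scaled sulfite-resistant color from total pigment color in acid. In low-anthocyanin Touriga Franca after a year in new, medium-toast French oak, its results have a between-barrel coefficient of variation (CV, standard deviation divided by mean) of roughly 30–50%. A mean good to ±15% can then take dozens of barrels.

Your buyer wants only total phenols. In the same wine they vary about a tenth as much, and the barrel count should follow the measure you will report. Proceed as follows.

1. Number the forty barrels and choose four at random, so that ease of access doesn't decide the sample.
2. Give those four the same topping and sulfur dioxide management as the rest.
3. At twelve months, draw wine from the same depth in each, avoiding the lees. Keep the samples separate and clarify them in the same way.
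4. Dilute in acid, wait the time your standard procedure specifies, and read at 280 nm in a quartz cuvette against the acid blank. Apply your usual calculation.
5. Average any repeat readings so that each barrel contributes one value.
6. Calculate the mean and standard deviation, s, of the four values. The 95% confidence interval is the mean ± 3.18 × s/√4, where 3.18 is Student's t for three degrees of freedom.

With a CV of around 3–5%, that interval works out to roughly ±5–8% of the mean, comfortably inside the buyer's limit. Keep your budget as it stands and sample the four barrels.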